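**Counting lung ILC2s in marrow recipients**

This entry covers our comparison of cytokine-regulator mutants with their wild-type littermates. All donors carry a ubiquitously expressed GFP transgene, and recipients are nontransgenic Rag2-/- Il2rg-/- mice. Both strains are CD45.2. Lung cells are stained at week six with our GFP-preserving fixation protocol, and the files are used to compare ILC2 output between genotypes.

1. Gate live CD45+ GFP+ cells and accept them as donor-derived. Residual Gata3-high host cells can confuse unlabeled transfers sharing a CD45 allele, but GFP excludes them here. Only some labs detect them, so check untransplanted mice if you ever use unlabeled donors.
2. Select Lineage- CD127+ Gata3-high RORγt- cells expressing ST2 and CD25, because GFP alone says nothing about identity or maturity.
3. Confirm GFP+ B or T cells, since failed engraftment also lowers output.
4. Compare counts and frequencies between genotypes as usual. No correction for host cells is needed.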